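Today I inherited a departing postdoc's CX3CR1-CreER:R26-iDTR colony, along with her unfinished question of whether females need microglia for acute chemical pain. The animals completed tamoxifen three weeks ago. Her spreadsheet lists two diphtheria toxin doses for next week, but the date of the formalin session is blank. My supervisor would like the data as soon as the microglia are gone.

Going in the morning after dosing would probably confound my answer. Dorsal root ganglion macrophages also support pain, and three weeks off tamoxifen will not save them from the toxin. I am entering the final dose date plus three days, when they should have rebounded and spinal microglia should still be scarce. I cannot take that lightly documented timing on trust, and a drop confined to formalin's second phase would not prove specificity. Each tested female will have her cord, ganglia and paw skin stained, to confirm that only the cord remains depleted.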